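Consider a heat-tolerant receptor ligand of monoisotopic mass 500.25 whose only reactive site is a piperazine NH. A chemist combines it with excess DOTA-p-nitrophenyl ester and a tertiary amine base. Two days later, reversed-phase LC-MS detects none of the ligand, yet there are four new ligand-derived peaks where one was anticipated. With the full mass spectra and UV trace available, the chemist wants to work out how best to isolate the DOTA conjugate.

The workup can be deduced from what the flask contains.

1. Forming the amide adds DOTA (404.19) and removes water (18.01), a net 386.18. The desired conjugate therefore weighs 886.43.

2. The amide uses one of DOTA's four carboxylic acids, leaving three. Each could be present as a p-nitrophenyl ester, adding p-nitrophenol (139.03) less water, or 121.02. This assignment is presumed, and how the extra groups arise is not established.

3. It follows that M = amine + 386.18 + 121.02n, for n from 0 to 3. Here that gives 886.43, 1007.45, 1128.47 and 1249.49. Doubly protonated ions appear at 444.2, 504.7, 565.2 and 625.8.

4. Each added group replaces a polar acid with a more hydrophobic ester, so the adducts should follow the product on C18. Search for them there, and omit heating if they are absent.

5. Every member of the series already has the required amide bond. The amine can thus vanish completely while much of the conjugate is in the wrong form, and immediate purification loses that entire fraction. UV areas give only a rough estimate of it because nitrophenyl groups add absorbance.

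6. Active esters cleave much more easily than amides, so warming funnels the series into n = 0. This is the decisive step: stir the reaction at 70 °C for 3 hours. Base should promote cleavage, so do it before concentrating or acidifying. Use an aliquot first if stability is uncertain, and never treat antibodies or other ligands sensitive to warm base this way.

7. Excess reagent also yields p-nitrophenol, so the endpoint must come from the conjugates. In a cooled sample, n = 1 to 3 should disappear while n = 0 grows. The conditions are not optimized, so continue with hourly checks if necessary, stopping upon degradation.

8. Cool, remove solvent and purify by C18 HPLC in water/acetonitrile with 0.1% TFA, locating p-nitrophenol at 317 nm. Freeze-dry fractions of at least 95% purity that contain neither adducts nor metal complexes.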